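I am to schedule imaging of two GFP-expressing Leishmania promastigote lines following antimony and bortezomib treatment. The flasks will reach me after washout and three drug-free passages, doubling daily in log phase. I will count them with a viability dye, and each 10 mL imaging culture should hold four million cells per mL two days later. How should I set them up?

I would be forecasting multiplication from appearance, which overpromises if cells look sound but lack something needed to divide. At washout, drug-arrested promastigotes can be green and dye-excluding yet mostly fail to regrow, even reversing the apparent ranking of lines.

My flasks will be well past that point. Three passages of steady growth demonstrate recovery, and any arrested remnants will have been diluted and outgrown. Viable counts are a standard guide for exponentially growing cultures.

I will seed each imaging culture at one million dye-excluding cells per mL, allow two doublings, and book the microscope for 48 hours later.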